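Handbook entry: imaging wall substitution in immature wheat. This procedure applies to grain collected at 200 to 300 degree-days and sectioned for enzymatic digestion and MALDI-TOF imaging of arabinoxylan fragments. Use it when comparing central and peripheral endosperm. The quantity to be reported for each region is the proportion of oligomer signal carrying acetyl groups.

1. Confirm the target. Looking for ferulate in young grain calls for added acetylxylan esterase wherever acetyl ladders appear. Here acetylation is the measurement, and that enzyme would erase it.

2. Spray 60 µm sections with desalted GH11 xylanase alone (4.6 U/mL, 0.3 µL/mm²), which releases fragments with their acetyl groups attached.

3. Incubate for 3 h at 40 °C, keeping humidity saturated so that the tissue stays moist.

4. Read the 42 Da ladders directly, since they are intense, and report acetylated over total oligomer signal for each region.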